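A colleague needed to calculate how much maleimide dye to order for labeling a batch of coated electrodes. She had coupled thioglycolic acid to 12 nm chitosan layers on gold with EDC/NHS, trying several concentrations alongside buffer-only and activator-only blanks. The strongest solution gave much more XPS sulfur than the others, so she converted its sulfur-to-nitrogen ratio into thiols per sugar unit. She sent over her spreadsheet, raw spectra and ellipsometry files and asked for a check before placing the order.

The order should wait until we know that those electrodes still carry their chitosan. A layer this thin is held only by adsorption, and concentrated thiol can apparently take its place on the metal. Sulfur then climbs while the polymer she wants to label disappears. This mechanism is inferred, but her own files can reveal the damage.

She should compare each thickness with the buffer-only blank and quantify the surveys with Au 4f included. A thinner layer with more visible gold has partly detached and must be dropped. Any sample with a gold thiolate component near 162 eV must go too. The thickness and gold checks matter most, because they give warning at concentrations where thiolate is still undetectable.

Subtracting thiolate will not repair the spreadsheet, since the leftover sulfur on a damaged electrode may not belong to chitosan. For intact electrodes, she should multiply total sulfur by the area fraction near 164 eV and adopt the lowest concentration on the plateau. The dye estimate can start there, treating that loading as an upper limit because the peak also includes disulfide.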